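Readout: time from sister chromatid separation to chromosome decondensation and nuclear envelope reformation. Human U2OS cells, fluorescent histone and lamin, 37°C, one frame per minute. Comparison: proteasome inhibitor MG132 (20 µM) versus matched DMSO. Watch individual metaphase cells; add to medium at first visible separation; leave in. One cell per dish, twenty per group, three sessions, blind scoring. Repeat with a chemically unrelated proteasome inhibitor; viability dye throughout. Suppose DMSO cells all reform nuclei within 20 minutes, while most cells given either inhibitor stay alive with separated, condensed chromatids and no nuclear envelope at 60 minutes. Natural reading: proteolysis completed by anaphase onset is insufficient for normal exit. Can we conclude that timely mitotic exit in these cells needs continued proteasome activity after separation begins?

If exit needs continued proteasome activity, cells inhibited after separation should remain condensed and lack a nuclear envelope while controls finish, as described. The issue is whether the same result could arise if all the necessary proteolysis were already complete at anaphase onset.

The most damaging alternative would be that the drug acted earlier and blocked the metaphase-to-anaphase transition. Here, each cell has visibly separated its chromatids before addition, and using one cell per dish prevents prior exposure. Frame spacing and drug entry do introduce a lag, but that allows extra proteolysis and favours normal exit. It could conceal a requirement, but could not create this arrest.

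MG132 also inhibits other proteases, so an off-target effect deserves consideration. However, a chemically unrelated inhibitor would have to share that effect and produce the same phenotype, which is much less plausible than action on their common target. Dying cells can have condensed chromatin and disrupted lamins, but dye exclusion together with recognisable separated chromatids argues strongly against death. Solvent, handling and illumination are shared with controls that all finish within 20 minutes. A delay beyond 60 minutes in most treated cells, scored blind across three sessions, is also far too large for timing error.

Inhibition might act indirectly, for example by depleting free ubiquitin, rather than by preserving a particular substrate such as cyclin B. That would still be a consequence of losing proteasome activity after separation, and the claim names no substrate. Likewise, cells might eventually exit after imaging ends, but the claim concerns only timely exit.

None of these alternatives undermines the proposed reading. The stated result would support the conclusion that timely mitotic exit in these U2OS cells requires continued proteasome activity after separation begins, and the experiment should go ahead as planned.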